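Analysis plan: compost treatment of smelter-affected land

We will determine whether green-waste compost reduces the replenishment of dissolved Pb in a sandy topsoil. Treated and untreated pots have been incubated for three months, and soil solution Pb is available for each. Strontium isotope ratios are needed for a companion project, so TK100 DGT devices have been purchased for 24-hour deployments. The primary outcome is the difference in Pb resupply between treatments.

The usual analysis would take both elements from one device, but TK100 can disturb the Pb supply being measured. It trades protons for cations and appears to mobilize sorbed Pb, exaggerating resupply around threefold, or nearer tenfold in poorly buffered soil. Because compost may alter buffering, a change in this artefact could pass for a treatment effect.

The primary outcome will therefore come from Chelex devices, run at the same moisture, temperature and duration. TK100 will supply the Sr data.

Bound mass will be M = ce(Vlayer + Veluate)/fe, with ce the eluate concentration and fe the recovery specific to resin and fraction. We will compute cDGT = MΔg/(DAt) from diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. Treatments will be compared on R = cDGT/csolution.

Any R above 1 will be flagged as mobilization once measurement error is excluded, although lower values may also be biased. Pots lacking Chelex data will yield only upper bounds, without rescaling. Since the mechanism is unproven, we will record interface pH, bulk pH and acid buffering.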